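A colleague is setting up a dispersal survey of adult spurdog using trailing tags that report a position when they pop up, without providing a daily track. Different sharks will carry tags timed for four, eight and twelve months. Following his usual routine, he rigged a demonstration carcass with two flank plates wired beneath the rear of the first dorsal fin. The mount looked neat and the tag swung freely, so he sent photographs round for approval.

A pop-up position represents the intended date only if the shark carries the tag until then, and wires held by muscle alone can slowly work their way out. With this mount, shedding becomes a serious risk at around six to seven months. The four-month group could therefore look reassuring while the later groups go on to fail. The essential revision is to bring the plates forward so that the front wire crosses the cartilage at the base of the first dorsal spine.

He should use the following procedure for all three groups.

1. Dissect the demonstration carcass, provided it matches the survey animals in size. Identify the cartilage and confirm room above the vertebral column, because no standard depth exists.
2. Assemble plastic plates measuring about 45 × 10 × 2 mm on 3 mm silicone pads. Use 0.8 mm stainless steel for the wires and 1 mm braided nylon for the harness.
3. Position the plates on either side beneath the fin, lining up their front holes with the base of the spine.
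4. Insert the first hollow needle from one flank to the other through the cartilage at the spine's origin. Expect it to feel tougher than muscle, and stay clear of the hard spine and the vertebrae beneath.
5. Insert the second needle through the muscle one hole spacing behind, keeping the two parallel. Bring the wires through and fix the plates.
6. Leave enough harness for the tag to clear the fin, while keeping it short to reduce snagging.

The case for this placement is still narrow. It comes from pregnant females, and effects of body size and locality have not been excluded. Smaller sharks and deployments beyond a year remain untested. He should classify premature reports by cause where possible, collect surfaced tags and check wire positions on recaptured fish. Plates and harness still hanging from an early tag indicate that the tissue probably gave way.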